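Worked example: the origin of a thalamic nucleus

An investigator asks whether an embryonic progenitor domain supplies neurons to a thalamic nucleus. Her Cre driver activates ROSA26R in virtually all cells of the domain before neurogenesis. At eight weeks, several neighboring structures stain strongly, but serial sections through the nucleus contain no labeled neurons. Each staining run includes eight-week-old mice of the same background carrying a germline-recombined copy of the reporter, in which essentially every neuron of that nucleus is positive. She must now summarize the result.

The straightforward interpretation is justified: the marked domain makes no detectable neuronal contribution to this nucleus. To document it, define the boundaries with a counterstain, score neurons through the full extent of the nucleus in several animals, and present experimental and control sections together. State the driver, reporter and age.

An unstained structure can mislead in two ways. The progenitors may have escaped recombination before producing the neurons, which is always the first possibility to examine. Alternatively, recombined descendants may fail to show the reporter. Although ROSA26R labels most adult forebrain neurons with suitable drivers, qualitative observations in Fgf8-CreER and Fgf17-CreER lineages suggest gaps. Findings vary between laboratories, so investigators should check coverage in their own material, commonly with a separate cross to a neuronal reporter.

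Here both requirements have been met. Recombination was early and virtually complete, and the germline-recombined animals show that these particular neurons express the allele at the age examined. A single reporter validated in this way is sufficient, and the investigator can write up her map without further breeding.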